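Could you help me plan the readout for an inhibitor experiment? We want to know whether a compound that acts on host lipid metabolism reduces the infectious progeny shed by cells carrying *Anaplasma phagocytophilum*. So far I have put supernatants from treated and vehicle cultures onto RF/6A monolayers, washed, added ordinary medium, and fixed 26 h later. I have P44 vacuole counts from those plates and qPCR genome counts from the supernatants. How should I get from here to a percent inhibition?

Your percentage depends on two sound titers, so I would repeat the readout with chloramphenicol on the counting plates. In RF/6A cells, vacuoles start expelling their contents at around 18 h. Your plates will have lost primary vacuoles and acquired secondary ones, leaving counts perhaps fourfold low. You cannot assume that the error cancels exactly in a ratio, or simply multiply it away. Chloramphenicol prevents it by stopping the bacterial protein synthesis that release requires.

1. Grow the source cultures as before. Keep chloramphenicol out of them, since it would suppress the shedding you want to measure.
2. Collect equal volumes at matched times and plate immediately. Free bacteria lose about half their infectivity in an hour at 37°C while genome counts barely change, so qPCR cannot substitute.
3. Put duplicate twofold dilutions on confluent RF/6A cells at time zero. Include vehicle supernatant spiked with your compound to check for carryover effects.
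4. Spin at 1,000 × g for 3 min and incubate for 1 h. Wash twice with warm buffer, then culture in antibiotic-free medium at 37°C with 5% CO₂.
5. **At 16 h, bring all titration wells to 105 µM chloramphenicol (34 µg/ml), and keep it there until fixation.**
6. At 24 h, fix for 10 min in ice-cold methanol. Count vacuoles carrying both DAPI and P44 signals in four 40× fields per dilution, choosing wells with fewer than 50 per field.
7. Calculate infectious units/ml as mean count × (well area ÷ field area) × fold dilution ÷ ml inoculated.
8. For each independent experiment, calculate percent inhibition as 100 × (1 − treated titer ÷ vehicle titer).

Before trusting the answer, confirm that counts halve along each series. Stain companion paraformaldehyde-fixed wells for vimentin and the late marker APH_0032, looking for full, perinuclear vacuoles without that marker. Empty, marker-positive vacuoles at the surface suggest a late or failed block.

This schedule is established for only one strain. If yours differs, passage hourly supernatants onto fresh cells to locate the start of release, and add the drug about two hours ahead of it.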